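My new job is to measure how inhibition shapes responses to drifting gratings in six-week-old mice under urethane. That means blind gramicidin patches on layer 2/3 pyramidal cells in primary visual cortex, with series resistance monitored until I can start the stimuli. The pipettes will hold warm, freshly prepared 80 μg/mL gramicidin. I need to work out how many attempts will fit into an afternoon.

I shouldn't budget the 30–60 minutes I'd allow in a slice. With this solution in these cells, successful patches get to around 50 MΩ within 10 minutes of sealing. Experience suggests that anything still over 100 MΩ then won't become usable, so waiting probably just costs me attempts. It's unsettled whether those patches truly never open or are abandoned or lost first. Still, I have a workable default. I'll start a timer at each gigaseal, record once resistance is steady below 100 MΩ, and take a new pipette if it's still above that at 10 minutes.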